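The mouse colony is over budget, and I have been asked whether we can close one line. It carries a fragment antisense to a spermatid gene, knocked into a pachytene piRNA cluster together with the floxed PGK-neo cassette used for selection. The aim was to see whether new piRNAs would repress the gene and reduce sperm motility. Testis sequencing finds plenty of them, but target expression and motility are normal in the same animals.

My first instinct is to say that the RNAs were made and did nothing. But PGK is a strong promoter, and it is still sitting in the cluster. It could alter how transcripts are produced or handled, giving me reads from RNAs that never act. Another cohort of the same mice would share the problem.

I should be honest that this worry comes from a single fly construct, with no established mechanism, and mouse pachytene clusters work differently. Still, the loxP sites are there, so I can find out by breeding.

First, and above all, I'll cross to a germline Cre deleter, select offspring lacking neo, and breed Cre out. I need PCR showing both that the cassette has gone and that the fragment has stayed.

Next I'll compare wild-type, neo-bearing and neo-free males, matched for strain and age. The neo-free animals decide the question. I'll repeat testis small RNA sequencing in each group and look at the cluster's own piRNAs, since losing those could affect sperm too. An empty, cassette-free insertion would control for that.

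I'll measure target expression and motility with each male as a replicate. I am not scoring transmission, so no viability correction is needed.

Then I want an independent route. If a native locus makes piRNAs against this gene, I'll try raising its output, and count that only after replicated sequencing confirms the rise in testes of the assayed mice. Kipferl loss in flies needs the same proof. If no such locus exists, I'll state that this corroboration is missing. I'll also try other target alleles if we have them.

An effect appearing only after excision, backed independently, would mean that neo probably hid it. If neo-free males make the piRNAs and remain normal, I can report a negative for this dose and target allele. Until then, we keep the line.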